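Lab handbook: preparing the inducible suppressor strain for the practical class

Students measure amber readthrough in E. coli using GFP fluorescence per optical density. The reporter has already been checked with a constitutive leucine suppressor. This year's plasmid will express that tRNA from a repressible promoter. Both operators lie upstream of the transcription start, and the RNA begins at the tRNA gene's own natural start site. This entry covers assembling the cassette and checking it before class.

An operator transcribed onto a tRNA's 5′ end can abolish suppression, which calls for a hammerhead ribozyme cutting just before the first nucleotide. Here, neither operator is transcribed, so ordinary cloning is appropriate.

1. Clone the natural precursor without a ribozyme, because it is RNase P's normal substrate.
2. Keep its trailer and add a terminator, so that the 3′ end matures normally.
3. Sequence the insert to catch assembly errors.
4. Measure induced and uninduced cultures beside the constitutive control, to confirm switching before students use the strain.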